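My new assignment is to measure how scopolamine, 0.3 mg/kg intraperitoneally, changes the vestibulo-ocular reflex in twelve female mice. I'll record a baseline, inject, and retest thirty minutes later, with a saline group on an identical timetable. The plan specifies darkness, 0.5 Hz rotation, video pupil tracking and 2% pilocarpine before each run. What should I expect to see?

The obvious worry is that gain falls simply with retesting, but the time-matched saline group covers that. What bothers me more is that my treatment and my recording aid meet at one receptor. A blocker doesn't distinguish between the signalling I want to study and the signalling I'm borrowing to take the measurement, so it suppresses both.

Scopolamine will reach the iris within minutes and keep pilocarpine from working properly on the muscarinic sphincter. As written, then, I expect large pupils and broken traces at retest, in the drug group alone. I couldn't separate a weakened reflex from a bad recording.

I'll add brimonidine 0.2%/timolol 0.5% to reduce the adrenergic pull on the pupil, giving it with pilocarpine to both groups at baseline and retest. The evidence is users' experience, so I'll pilot the dose, beginning with 1–2 μL at injection and the pilocarpine five minutes later, and work out how to match exposure across runs. With good tracking and matched drops, I should still expect gain to fall by roughly 40% at this frequency. To trust that figure, I'll log pupil diameters and correct the calibration for them.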